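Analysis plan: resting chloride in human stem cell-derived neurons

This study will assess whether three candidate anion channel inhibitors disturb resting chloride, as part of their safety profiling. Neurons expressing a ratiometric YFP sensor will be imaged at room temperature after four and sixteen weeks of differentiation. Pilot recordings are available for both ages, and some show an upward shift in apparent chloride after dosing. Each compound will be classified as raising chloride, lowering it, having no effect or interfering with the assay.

Membrane potential is free to change in these cells, and the two ages may have different chloride gradients. An inhibitor that depolarizes them could load chloride through the pathways it spares. Upward shifts will therefore not automatically count as pH interference.

The primary comparison will be the settled change from a tetrodotoxin and vehicle baseline, measured in standard saline and in saline reduced to about 8 mM chloride with gluconate. An increase seen only in standard saline will be classed as probable influx. One seen in both will prompt pH and optical checks. Parallel pH imaging will control for the substitution itself.

Gramicidin recordings will supply voltage before and during dosing, along with chloride reversal potential. The passive level will be calculated as [Cl]out × 10^(Vm/59), with Vm in millivolts, and grows by roughly 50% per 10 mV of depolarization. Passive influx will be inferred only where Vm exceeds reversal, which young, chloride-rich neurons may never reach.

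Support for this mechanism is limited and may not extend to human cells. We will attribute loading to depolarization only if voltage clamp suppresses it.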